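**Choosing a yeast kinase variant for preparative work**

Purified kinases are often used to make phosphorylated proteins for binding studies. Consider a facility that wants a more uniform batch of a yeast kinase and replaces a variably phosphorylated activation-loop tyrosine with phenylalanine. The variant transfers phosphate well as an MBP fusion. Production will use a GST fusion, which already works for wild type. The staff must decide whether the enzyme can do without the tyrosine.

The variant was tested with one fusion partner and will be used with another. Wild-type performance cannot bridge that gap, because a loop substitution can preserve activity on MBP and nearly eliminate it on GST while the parent enzyme accepts both. Further MBP assays cannot reveal this. The behavior is sparsely documented, so it must be checked for each enzyme.

Before scaling up, purify variant, parent and a catalytically dead control with each partner in parallel. Include cleaved, tag-free portions, although these may retain defects acquired during expression. Measure initial rates of self-phosphorylation and target phosphorylation at equal molar enzyme concentrations. For every format, compute:

Relative activity = (variant − dead) / (parent − dead).

The replacement is tolerated only if activity persists across formats. Differences exceeding those between independent batches indicate construct dependence and call for checks of stability, aggregation and activation-loop phosphorylation. In that event, the facility can use a construct it has verified, but cannot describe the tyrosine as dispensable.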